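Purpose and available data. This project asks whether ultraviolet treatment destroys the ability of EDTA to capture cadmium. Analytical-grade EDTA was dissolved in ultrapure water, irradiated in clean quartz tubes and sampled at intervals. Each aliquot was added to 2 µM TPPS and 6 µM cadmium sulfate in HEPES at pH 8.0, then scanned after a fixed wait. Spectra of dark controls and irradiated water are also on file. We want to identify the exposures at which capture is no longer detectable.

The irradiated tubes held only EDTA and water, so no protein enters any cuvette. That settles how the spectra can be read. Where protein is present, it can bind metal-free TPPS and red-shift it until released dye resembles the cadmium complex, and 0.1% SDS is then included to keep the signal visible. Neither EDTA nor its breakdown products are proteins, so we will analyze the plain-buffer measurements as collected.

For each exposure, we will subtract the spectrum of the matching irradiated-water blank. A positive difference at 414 nm together with a negative difference at 432 nm will count as cadmium capture. The dark controls must retain this pattern for its disappearance to be attributed to the light.

We will report the earliest exposure from which the differences stay within the scatter of the blanks. This marks the loss of detectable competition for cadmium. It does not establish complete destruction, since weakly binding fragments may go unseen and residual EDTA may bind surplus cadmium without freeing any dye.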